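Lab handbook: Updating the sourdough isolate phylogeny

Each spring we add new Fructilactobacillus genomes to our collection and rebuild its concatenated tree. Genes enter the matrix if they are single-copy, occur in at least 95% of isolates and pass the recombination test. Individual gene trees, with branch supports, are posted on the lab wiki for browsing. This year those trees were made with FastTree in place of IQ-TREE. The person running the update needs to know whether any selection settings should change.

Keep the existing settings and build the phylogeny as usual. Changing programs matters when genes are chosen by mean branch support, because FastTree's higher values can let nearly everything through a cutoff intended for IQ-TREE. Our genes are chosen by copy number, presence and recombination status, so there is nothing to recalibrate.

1. Apply the single-copy and 95% presence rules unchanged. Both come from the ortholog table, which the wiki trees do not affect.
2. Align the genes and run the usual recombination test. A recombinant alignment can mix segments with different histories.
3. Concatenate every gene that passes. Using the same criteria keeps this year's matrix comparable with last year's.
4. Infer the collection's tree in IQ-TREE with model selection and several independent searches. A single search can settle on a local optimum.
5. Label the wiki trees with their program and model. Otherwise, someone browsing them might mistake higher supports for better data.
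6. Log the criteria and the number of genes retained, so that next spring's update can repeat the procedure.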